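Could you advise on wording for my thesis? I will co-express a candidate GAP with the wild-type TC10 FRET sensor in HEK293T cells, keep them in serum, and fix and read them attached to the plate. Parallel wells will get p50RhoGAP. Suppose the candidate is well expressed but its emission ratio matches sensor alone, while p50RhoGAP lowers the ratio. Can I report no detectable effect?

Yes. A flat result would mislead if the sensor were already at its floor, as TC10 is in HEK293T cells that have been serum-starved, trypsinized and chilled. Your cells stay fed and attached, and a decrease with p50RhoGAP in parallel wells shows directly that the signal can fall. There is no reason to change the preparation.

Present the ratios for sensor alone, candidate and positive control together with your expression data. Then write, "The candidate had no detectable effect on the TC10 sensor in fixed, attached HEK293T cells."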